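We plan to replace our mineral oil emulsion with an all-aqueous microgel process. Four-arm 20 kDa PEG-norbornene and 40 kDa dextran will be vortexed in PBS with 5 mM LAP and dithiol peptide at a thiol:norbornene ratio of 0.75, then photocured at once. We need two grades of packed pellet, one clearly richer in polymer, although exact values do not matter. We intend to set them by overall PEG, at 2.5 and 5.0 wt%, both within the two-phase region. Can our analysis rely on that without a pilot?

Yes. For these polymers, mixed and cured this way, pellet polymer content is known to increase linearly with overall PEG. Choosing grades by their PEG-rich tie-line endpoints would be unreliable, as different endpoints can yield similar pellets.

Both grades will go under the lamp after the same brief interval, because prolonged standing can raise content, and both will be washed, swollen and packed identically. We will proceed without a pilot, group the data by overall PEG and expect the 5.0% grade to hold roughly one and a half times as much polymer per wet mass.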